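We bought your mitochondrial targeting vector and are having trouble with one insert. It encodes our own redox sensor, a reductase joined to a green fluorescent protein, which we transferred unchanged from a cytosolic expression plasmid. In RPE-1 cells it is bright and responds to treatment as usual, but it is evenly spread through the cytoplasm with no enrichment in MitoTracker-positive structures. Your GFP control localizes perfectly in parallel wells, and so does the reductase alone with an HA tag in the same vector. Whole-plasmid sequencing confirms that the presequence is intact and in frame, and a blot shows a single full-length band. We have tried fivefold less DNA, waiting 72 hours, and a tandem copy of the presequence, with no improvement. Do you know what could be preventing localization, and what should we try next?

Since each part imports well alone, first check the linker between them. A long flexible linker that works in the cytosol can prevent mitochondrial targeting, for reasons that are unclear. If yours is already short, the likeliest cause is that the fusion folds too quickly or tightly, since proteins must unfold to enter the matrix. Less likely, it masks the presequence or oligomerizes.

If the linker is much over 30 residues, we suggest shortening it to about 30 with the original single presequence. That is not a firm limit, so compare two or three lengths with your current construct. Overshortening can hinder contact between the domains.

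If it is already short or trimming fails, reverse the domains, giving presequence, GFP, then reductase, assuming the reductase currently comes first. The domain next to the presequence strongly influences import. Keep a short flexible linker between the domains.

In parallel with the swap, add 20 to 40 unstructured residues after the presequence cleavage site, or try the longer Su9 presequence (residues 1 to 69). Rescue would suggest that the signal was poorly exposed or too short to engage the import motor. Also check whether the transferred insert retains its own start codon, and if so remove it, because initiation there gives a nearly full-length cytosolic protein.

Image with MitoTracker at 24 to 48 hours, and confirm matrix entry by protease protection. Recalibrate any successful version with DTT and diamide, and retest its analyte response, since a redox-sensitive GFP responds to these reagents even without a working reductase. If none imports, try a less stable GFP variant or an established matrix sensor for the same analyte.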